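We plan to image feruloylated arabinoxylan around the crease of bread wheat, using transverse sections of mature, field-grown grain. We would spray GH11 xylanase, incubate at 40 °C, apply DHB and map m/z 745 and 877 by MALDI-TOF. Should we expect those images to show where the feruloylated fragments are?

You are naming components of a mixture by mass alone, and whenever relatives share a mass, the expected one gets credit for both. For that to spoil an image, though, the relative has to be plentiful compared with the target.

In young wheat it is. The arabinoxylan there is heavily acetylated, and the M+2 isotopes of acetylated fragments at 743 and 875 bury the faint feruloylated peaks. Such sections need acetylxylan esterase alongside the xylanase.

Your grain is mature, so it has much less acetylation and a stronger relative ferulate signal, and xylanase alone works. Expect modest peaks that do trace the feruloylated fragments. Go ahead with about 5 U/mL xylanase at 0.3 µL/mm², for three hours in saturated humidity.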